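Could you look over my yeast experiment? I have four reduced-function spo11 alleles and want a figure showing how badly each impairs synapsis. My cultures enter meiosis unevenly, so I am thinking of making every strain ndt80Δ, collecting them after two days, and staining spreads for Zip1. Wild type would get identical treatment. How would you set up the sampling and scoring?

I would leave NDT80 intact, because identical arrest need not have identical effects. Some severe hypomorphs that seldom synapse end up with synaptonemal complex (SC) in almost all prophase nuclei. That is established for 48 hours at 18°C in BR1919-8B, and I wouldn't count on other conditions being safe. Experience suggests that other alleles hardly change, so your figure could misstate the differences while wild type looks perfect.

Sporulate isogenic diploids at a single temperature and harvest near peak SC. For BR1919-8B, that means 15 hours at 31.5°C, 24 at 22°C or 30 at 18°C. Otherwise, run a time course. Handle uneven entry by co-staining for Red1 and scoring at least 100 positive nuclei per strain. Call zero or one Zip1 line no SC, two or more partial, and lines throughout full. This is my recommendation, though its ranking accuracy hasn't been measured against arrest.

If you need arrest, first score replicate cultures both ways. Verify that arrested cells don't divide, and that in both arms wild type synapses fully and a spo11-null doesn't. If partial and full scores both agree, accept arrest for those alleles, that duration and that temperature. Otherwise, plot the NDT80 data and report arrest separately.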